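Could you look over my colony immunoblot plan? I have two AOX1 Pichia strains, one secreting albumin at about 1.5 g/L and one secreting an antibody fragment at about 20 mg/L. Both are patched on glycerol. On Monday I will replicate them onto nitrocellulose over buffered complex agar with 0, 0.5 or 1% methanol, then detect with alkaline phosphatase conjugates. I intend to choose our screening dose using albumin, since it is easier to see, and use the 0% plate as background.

Choose the dose with the antibody fragment strain, and take your background from an empty-vector strain. Your albumin patches may be fully dark on all three plates. The likely reason is that AOX1 becomes partly active once cells leave glycerol, while the membrane collects protein for hours. Even a small share of that strain's output could saturate the stain, and lower doses would not help.

Here is how I would run it.

1. Patch the empty-vector strain on glycerol beside both producers. Replicate all three onto one membrane series per antigen.
2. Use 0, 0.01, 0.05, 0.1, 0.2, 0.3 and 1% methanol. A weak secretor's staining is likely to rise at around 0.05–0.2%, which your current series skips.
3. Incubate the 0% plates separately so that vapor cannot reach them.
4. Wash away the cells before adding antibody, since yeast phosphatases also convert NBT/BCIP.
5. Develop all albumin membranes for one fixed time, and time the fragment series independently. Watch closely, because color can appear within half a minute.
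6. Read the empty-vector patches first. If they stain too, investigate endogenous phosphatase or nonspecific antibody binding. If they are clean, dark albumin at 0% is no reason to discard the run.
7. Pick a dose that stains the fragment strain clearly, probably near 0.2–0.3%.
8. Before calling any two conditions equal, Western blot serial dilutions of supernatants from cultures of matched density.

If you need contrast for albumin itself, pilot a shorter incubation or a repressing glucose plate. Dark staining at zero rests on limited visual evidence that does not exclude vapor, so your isolated plates are a useful check. Do not carry the expectation over to liquid yields, minimal media or repressing plates.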